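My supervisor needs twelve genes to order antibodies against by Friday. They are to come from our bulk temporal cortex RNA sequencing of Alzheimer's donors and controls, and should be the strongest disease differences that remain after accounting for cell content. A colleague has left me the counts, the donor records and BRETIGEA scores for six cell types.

The shortlist rests on those covariates, and the oligodendrocyte progenitor score is probably unreliable because its markers hardly covary. I'll plan on the other five.

To verify, I'll find the median pairwise correlation among each type's top 100 markers, reading about 0.1 as poor and 0.4 or above as workable. I'll also rescore 100 random subsets (50 of the top 500 markers, or 25 of 250 for progenitors) and correlate the results. Types that are both incoherent and unstable come out. Only then will I fit diagnosis, donor covariates and retained scores, and rank genes.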